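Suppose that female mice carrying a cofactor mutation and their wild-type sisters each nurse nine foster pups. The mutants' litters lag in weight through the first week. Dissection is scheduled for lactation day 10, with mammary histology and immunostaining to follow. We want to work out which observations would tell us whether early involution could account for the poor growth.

Begin with what feeds the litter. If m(i) is the milk delivered by gland pair i, the total supply is

M = m(1) + m(2) + m(3) + m(4) + m(5).

Growth depends on M, whereas the conventional inguinal section describes only the tissue behind m(4). Extending that observation to the whole animal assumes that all pairs share one state. They need not, because they develop under different signals and can regress independently. Thoracic #3 can involute, lowering M, while #4 retains normal markers. Adding more #4 sections or more dams cannot repair this blind spot.

It follows that both #3 and #4 must be primary samples. Photograph all five pairs first, noting teat use and pup deaths. Weigh both positions, plus any abnormal gland and its control equivalent. Pooling, substituting or discarding small glands would erase the variation we need to see.

Fix one side and freeze the other consistently, splitting each gland if the sides differ. Clear #3 of muscle and #4 of its lymph node before freezing. At each position, quantify alveoli, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein, and compare genotypes with dams as replicates. Involution appears as alveolar loss with pSTAT3 and cell death rising and pSTAT5 falling.

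Healthy positions may also differ, so a regional claim needs another step. For each measurement y in each dam, calculate

d = y(#3) − y(#4).

Then test whether mean d differs between mutants and controls. Significance at only one position does not establish this.

A depleted #3 could also reflect abandonment or failed development, so consult the suckling records and examine virgin and late-pregnant females. If both positions are normal, milk composition, ejection and maternal care gain plausibility.

This argument shows why #4 can mislead. The biological evidence is too thin to say how often it does, or that #3 is always the weaker pair.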